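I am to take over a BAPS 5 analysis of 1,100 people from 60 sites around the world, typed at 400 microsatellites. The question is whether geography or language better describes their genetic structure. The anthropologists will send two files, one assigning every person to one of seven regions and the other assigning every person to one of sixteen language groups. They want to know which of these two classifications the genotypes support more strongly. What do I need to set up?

My first thought is the maximum number of clusters, K. With worldwide human microsatellites on this scale, BAPS 5 misses better-scoring partitions when it searches over individuals under a modest ceiling. If I had to discover the groups, I would cluster the sampling sites first and note the best log marginal likelihood (logML). I would then make the individual search match or beat it, by starting from that partition or raising K into the high hundreds.

But each of these files already says where every person belongs. The program only has to score two finished partitions, so there is no search to go wrong. A higher ceiling would change neither number, and a site benchmark would not help me choose between them.

What I do need is the same people, loci and model in both calculations. With equal prior weights, the difference in logML is the log of the posterior odds for one classification over the other. I will check that the identifiers match, score both files as supplied, and report the winner with that difference.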